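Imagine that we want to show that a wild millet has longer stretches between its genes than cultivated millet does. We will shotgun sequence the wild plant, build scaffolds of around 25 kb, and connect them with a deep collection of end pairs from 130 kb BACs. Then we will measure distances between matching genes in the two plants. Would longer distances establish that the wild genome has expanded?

A quick comparison could mistake gaps made by software for DNA gained in evolution. Our links are five times longer than our scaffolds. In rice assembled with RePS, that mismatch can almost double the span despite dense ends, probably because skipped neighbors end up in interleaved chains. For millet, it is a risk we must check.

So we compare our span, gaps included, with an independent genome size. We also ask whether most sequence is placed and local order is consistent. If everything passes, bridging is probably unnecessary.

Otherwise, we align our scaffolds to a close relative's draft, confirming collinearity first. We join consecutive, uniquely anchored scaffolds on at least two pieces of evidence, borrowing order, orientation and approximate gaps but no bases. BAC pairs and the map come afterward.

Notice that borrowed gaps describe the relative, so they cannot demonstrate expansion in our plant. We will rest that claim on independent genome sizes and on intervals sequenced continuously in both millets.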